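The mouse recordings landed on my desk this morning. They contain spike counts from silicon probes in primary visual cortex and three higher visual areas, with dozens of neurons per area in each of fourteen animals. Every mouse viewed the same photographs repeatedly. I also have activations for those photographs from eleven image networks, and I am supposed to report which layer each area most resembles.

My habit would be to regress neurons on layers, take the winner and resample mice. That would overstate my certainty, since resampling never varies the scoring rule. Regression can suppress features the neurons lack, while representational similarity analysis (RSA) leaves them in. That difference applies to spikes as much as to voxels.

I have populations, so I can do both. For ridge, I'll take the median best layer over each area's neurons, using noise-corrected held-out predictions. For RSA, I'll build correlation-distance matrices over photographs, pick layers by Spearman correlation, and score them on reserved images. Networks must beat a Gabor filterbank. I'll scale depths from zero to one and average over mice.

Then I need the between-metric correlation over network-area pairs, set beside each metric's correlation between separate halves of the animals. If it falls far below both, the assignments depend on the metric. The evidence I know comes from auditory fMRI, so I must measure the gap here.

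I'll test area ordering under each metric with paired signed-rank tests across networks. A shared ordering may be my whole conclusion, with disputed layers labeled by metric.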